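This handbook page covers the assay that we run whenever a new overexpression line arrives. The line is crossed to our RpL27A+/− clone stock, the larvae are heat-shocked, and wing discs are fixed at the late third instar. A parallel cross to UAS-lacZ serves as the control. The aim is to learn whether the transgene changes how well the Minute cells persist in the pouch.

1. Sort larvae by sex before dissecting, because Minute coverage is substantially lower in males. In pooled samples, extra females resemble rescue and extra males resemble enhancement.
2. Do this even with autosomal FLP, because the gap persists there.
3. Compare loser area divided by pouch area against same-sex lacZ controls from the same heat shock, because batches differ.
4. Score apoptotic fractions at borders, within 8 µm of winners, and in centres using full-depth stacks. Coverage also reflects growth, and it differs between sexes without any detectable difference in border death.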